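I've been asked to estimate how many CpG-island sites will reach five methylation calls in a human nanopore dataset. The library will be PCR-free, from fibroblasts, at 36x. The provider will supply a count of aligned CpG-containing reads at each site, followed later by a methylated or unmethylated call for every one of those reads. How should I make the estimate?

Poor amplification of GC-rich DNA is the obvious worry, but nothing here is amplified.

I do have a hard minimum, and rigid rules can exclude an unusual class wholesale. Plant gene searches lose real upstream regulators that way, by rejecting any that also occur fused to the main coding sequence. With nanopore data, discarding the least-confident tenth of calls can take roughly 10% of island sites below five, seemingly mostly unmethylated ones, probably because their calls are consistently uncertain. Coverage then overstates what's usable.

But that needs a step that throws calls away, and this provider returns one for every read counted. A difficult site with twenty reads still gets twenty calls. Ordinary coverage therefore answers my question. I'll intersect the read counts with the island annotation and report the fraction of sites with five or more.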